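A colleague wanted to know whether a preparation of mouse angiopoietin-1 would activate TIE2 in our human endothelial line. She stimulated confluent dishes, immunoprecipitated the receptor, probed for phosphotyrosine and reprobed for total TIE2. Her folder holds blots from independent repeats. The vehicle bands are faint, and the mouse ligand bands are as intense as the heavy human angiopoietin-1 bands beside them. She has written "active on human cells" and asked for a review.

A ligand from another species deserves extra care when its blot is nearly flat. A weak or poorly oligomerized angiopoietin may activate only a little TIE2 at cell-cell junctions, and extracting the whole cell dilutes that response toward baseline. In that case, one stains confluent cells and measures phosphorylated over total TIE2 within junctions before declaring the ligand inactive.

Here, the mouse protein gives a band as intense as the strong positive control. The response is plainly visible after averaging over the whole cell, and dilution could not have created it. Her blot is the appropriate assay, and the review can follow the ordinary steps.

1. Confirm that vehicle and both ligands were applied to matched cultures for the same time, and that the vehicle matches the ligand buffer.
2. Choose unsaturated exposures, since clipped bands can make unequal responses look alike.
3. Check that the phosphotyrosine band runs at the position of TIE2 and that receptor recovery is similar across lanes.
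4. Subtract local background, then divide each phosphotyrosine intensity by the total TIE2 intensity from the same lane.
5. Express each value relative to vehicle on the same membrane, and confirm that the increase holds across the repeats. Count each independent experiment once.
6. Record the cell line, protein lot, dose and stimulation time with the conclusion.

Provided those routine checks hold, her statement should be approved as written, with no junctional imaging needed. It applies to this preparation at the dose she used. If she later wants to claim that the mouse and human proteins are equally potent, she will need a dose series, which she can also read by blot.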